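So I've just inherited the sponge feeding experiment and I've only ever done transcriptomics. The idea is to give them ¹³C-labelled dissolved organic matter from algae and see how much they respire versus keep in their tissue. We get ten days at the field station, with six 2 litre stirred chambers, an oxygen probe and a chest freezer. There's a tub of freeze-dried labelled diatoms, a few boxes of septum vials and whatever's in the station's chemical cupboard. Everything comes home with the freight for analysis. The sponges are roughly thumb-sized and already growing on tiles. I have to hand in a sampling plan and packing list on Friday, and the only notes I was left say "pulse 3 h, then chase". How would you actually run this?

Feed label for three hours, then move the sponges to unlabelled seawater (the chase), measuring respired and retained ¹³C.

1. Before travelling, lyse the diatoms in ultrapure water, filter at 0.2 µm, measure carbon and enrichment, and freeze-dry aliquots.

2. Spend two days acclimating and piloting. Keep oxygen above 80% saturation, renewing labelled water as needed. Freeze five unfed sponges as baselines.

3. Run five sponges and one bare-tile control, stirred in darkness at ambient temperature, adding about 80 µmol carbon per litre. Take duplicate DIC samples just before and after adding label, then hourly and around renewals.

4. Do three runs, harvesting after 0, 24 and 48 hours of flowing-water chase. Reseal for two-hour DIC measurements at about 0, 6, 24 and 48 hours to integrate respiration. Keep spare days for repeats.

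5. Filter DIC into vials without headspace, add 10 µL saturated mercuric chloride per 12 mL, and keep cool, never frozen. Arrange permission and freight now, or agree zinc chloride with your lab. Any surviving microbes could respire leftover label in transit, so check that vials taken just after dosing come back essentially unenriched.

6. Rinse and freeze whole sponges, then dry at 60°C and weigh before shipping.

Pack about 400 vials, preservative, syringes, 0.2 µm filters, a pipette and tips, gloves, scalpels, foil, labels, waste bottles and spare stirrers, and confirm there's an oven and balance. Handle unlabelled samples first, with separate tools.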